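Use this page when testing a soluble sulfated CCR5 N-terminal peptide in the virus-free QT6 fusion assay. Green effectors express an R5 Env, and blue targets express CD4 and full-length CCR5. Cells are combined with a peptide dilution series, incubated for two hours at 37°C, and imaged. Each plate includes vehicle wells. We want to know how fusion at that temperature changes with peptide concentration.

Direct coculture at 37°C is the standard approach, and its known flaw is that it can underestimate rescue when peptide must replace a missing CCR5 N-terminus. In that setting, engagement of the truncated receptor appears slow and dependent on bound peptide, and Env probably inactivates while waiting. The remedy there is to include peptide throughout a two-hour arrest near 27°C before warming.

These targets carry full-length CCR5. The receptor brings its own N-terminus, so there is no slow, peptide-dependent assembly to accommodate. Direct coculture answers the question as posed.

1. Prepare all wells from the same batches of effectors and targets. This keeps Env and coreceptor density constant across doses.
2. Add peptide or matched vehicle when combining the cells, so that exposure begins before any fusion occurs. Use replicate wells to estimate scatter.
3. Include effectors lacking Env, and separate wells with saturating gp41 inhibitor from the start. These reveal dye leakage and overlapping cells that could be mistaken for fusion.
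4. Incubate immediately at 37°C for two hours. A cooler preliminary hold is unnecessary and would change the conditions you set out to measure.
5. Image the wells and compute F, the number of fused cells divided by fused cells plus unfused targets touching an effector. Isolated targets are excluded because they had no chance to fuse.
6. Express each dose as 100 × [F(peptide) − F(no Env)]/[F(vehicle) − F(no Env)]. Vehicle is the proper reference because the receptor already works unaided.
7. Plot this percentage against concentration and repeat on independent days. Check viability at the highest doses, since damaged cells can mimic inhibition.

Read the curve in the ordinary way. A decline is consistent with soluble peptide competing against the receptor's own N-terminus, while a flat curve means no detectable effect over that range under these conditions.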